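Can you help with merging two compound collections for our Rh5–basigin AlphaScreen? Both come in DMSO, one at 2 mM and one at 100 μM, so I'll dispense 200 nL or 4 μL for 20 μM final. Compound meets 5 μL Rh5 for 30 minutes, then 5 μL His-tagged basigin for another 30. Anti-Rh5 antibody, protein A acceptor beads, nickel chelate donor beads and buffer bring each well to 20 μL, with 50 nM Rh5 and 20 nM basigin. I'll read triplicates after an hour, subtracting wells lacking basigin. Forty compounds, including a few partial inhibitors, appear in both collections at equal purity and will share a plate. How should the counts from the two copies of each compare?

Both copies end up at 20 μM, so you would expect matching counts. The solvent differs greatly, however. Dispensing 200 nL gives 1% final DMSO, whereas 4 μL gives 20%. During the first incubation, Rh5 sits in about 4% versus 44% DMSO.

AlphaScreen generally tolerates around 1%, but half an hour in 44% may well unfold or aggregate Rh5, and 20% is likely to disturb both its weak interaction with basigin and antibody capture. Subtracting wells without basigin removes background but cannot restore lost signal. Matched vehicle controls would reveal the loss, although normalising to them will not rescue a collapsed assay window.

The copies from the 100 μM collection should therefore give markedly lower counts, with inactive compounds resembling hits and partial inhibitors looking stronger or sinking into background. Before merging the results, concentrate or reorder that collection at 2 mM. Alternatively, screen both at 1 μM with 1% DMSO in every well, accepting that you will miss weaker inhibitors.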